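Dear colleague,

A faint band from mutant worms is easily misread as less protein. Yet in detergent-free homogenates, the debris spin removes membranes, and a protein that has moved onto them goes too.

Likewise, few bacteria emerging from a prefilter needn't mean that few entered. Cartridges rated far above cell size can retain many, probably among their fibres. In both cases, a step aimed at rubbish also takes the target.

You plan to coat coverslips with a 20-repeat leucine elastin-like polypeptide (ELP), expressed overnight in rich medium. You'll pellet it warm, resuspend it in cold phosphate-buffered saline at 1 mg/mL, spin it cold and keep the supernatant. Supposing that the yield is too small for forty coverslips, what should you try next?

Your cold spin sorts by physical state, so anything undissolved leaves with the dirt. Like the membrane-bound protein or trapped bacteria, aggregated ELP would go uncounted, and you would blame expression.

Short, hydrophobic ELPs can stay aggregated far below their assembly temperature, even when longer versions redissolve. Labs differ on this, so first run matched shares of cold pellet and supernatant on a gel. If the pellet holds product, a gentler spin, unlike a coarser filter, is no cure, because you need dissolved chains. Keep the warm step brief, chill immediately, and dilute below 0.4 mg/mL where practical. Then bath sonicate on ice, starting with 30 minutes, before the cold spin.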